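A plant biologist would ordinarily take equally stunted aphids to be suffering from the same thing. On silencing-deficient plants, however, an intact virus apparently makes the diet toxic, while one lacking its silencing suppressor discourages feeding. Weighing the insects hides the gene's effect.

Steady signalling can be equally deceptive. Activated dendritic cells given galactose instead of glucose replace lost glycolytic energy by respiring more. Their growth regulator mTORC1 stays active, concealing its need for glucose. In each case, an unchanged reading covers a changed mechanism.

Worked case

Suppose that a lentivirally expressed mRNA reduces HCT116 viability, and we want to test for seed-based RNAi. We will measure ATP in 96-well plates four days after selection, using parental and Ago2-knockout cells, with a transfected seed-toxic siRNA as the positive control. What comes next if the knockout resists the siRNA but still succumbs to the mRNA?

ATP, like aphid weight, records the damage without identifying its source, so another route could hide behind it. Other Argonautes may cover for Ago2 as respiration covers for glycolysis, and RNAi would be rejected prematurely. Unlike deterrence and poisoning, these routes would both be seed repression, so the task is to learn whether any survives.

In HCT116, expressed shRNAs can stay toxic without Ago2 even when transfected siRNAs become harmless. The explanation is unproven and not every laboratory sees this, so check your clone. Deliver at least two known seed-acting shRNAs and a scrambled control just as you deliver the mRNA, confirm expression, and compare within each genotype on day four. Only their rescue makes the mRNA's persistence evidence against RNAi. If they still kill, also delete Ago1 and Ago3, repeat the controls, and measure Ago4, which can rise sharply.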